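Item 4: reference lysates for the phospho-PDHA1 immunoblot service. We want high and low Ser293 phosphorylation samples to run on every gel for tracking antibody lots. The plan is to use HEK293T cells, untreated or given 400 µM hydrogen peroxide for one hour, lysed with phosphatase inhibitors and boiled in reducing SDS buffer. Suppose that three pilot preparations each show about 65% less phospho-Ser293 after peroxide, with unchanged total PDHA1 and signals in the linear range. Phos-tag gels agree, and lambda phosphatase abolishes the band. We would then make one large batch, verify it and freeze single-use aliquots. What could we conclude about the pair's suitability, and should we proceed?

A 65% drop gives you about a threefold separation between high and low, against ordinary blot variation of perhaps 10 to 20%. The low sample also keeps a third of the signal and sits in the linear range, so both bands can be measured. An antibody lot that lost much sensitivity would weaken the bands, and one that began recognizing unphosphorylated protein would compress their ratio.

Peroxide at 400 µM is in vast excess over PDHA1, so it is reasonable to wonder whether oxidation destroys the protein or obscures the epitope. Unchanged total PDHA1 rules out substantial loss, however, and Phos-tag supports a real change in phosphorylation through mobility. Lambda phosphatase shows that the band depends on phosphate. Reducing SDS buffer removes disulfide-linked species, while inhibitors and boiling stop the enzymes that could shift phosphorylation after lysis.

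Cells and any pyruvate in the medium can consume much of the peroxide within the hour, so the effective dose may shift with cell density and volume when you scale up. That would matter if you needed a fresh, identical response every week. Here you have three concordant pilots and will verify the one batch you actually use, and a reduction of 55% or 75% would serve about as well as 65%. Nor does the mechanism of the response matter for comparing antibody lots against fixed material.

Supply is comfortable too. At 10 to 20 µg per lane, 10 mg of each lysate covers 500 to 1,000 gels, and that takes only a handful of large HEK293T dishes. Denatured, frozen, single-use aliquots avoid repeated thawing and leave little opportunity for enzymatic drift.

Those pilots would establish that the pair is suitable as high and low phospho-Ser293 references for your service. Make the large batch, verify it and freeze it as planned.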